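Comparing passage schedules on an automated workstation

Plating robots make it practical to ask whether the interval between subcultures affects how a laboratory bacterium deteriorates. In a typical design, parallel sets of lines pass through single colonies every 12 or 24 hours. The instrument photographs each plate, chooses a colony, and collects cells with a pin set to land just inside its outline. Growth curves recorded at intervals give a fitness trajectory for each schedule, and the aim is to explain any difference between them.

Harvest each chosen colony completely and mix it before the instrument inoculates the next plate. A pin that always lands at the margin samples the region thought to favor fast growth, and its precision repeats that selection at every passage, masking deterioration. Moving it to the center favors slower, more stress-tolerant lines instead. Nor can the bias be assumed equal across schedules, since colonies change as they age.

The working cycle is as follows.

1. Assign a plate coordinate before inoculation, and have the camera find the nearest isolated colony.
2. At the scheduled age, remove that colony alone, out to its border. Do this by hand if the tool cannot.
3. Disperse it in 1 mL of sterile phosphate-buffered saline, vortexing until it is free of clumps.
4. Have the robot spread it without delay, using a dilution established separately for each schedule.
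5. From time to time, plate serial dilutions to obtain the viable cells per colony, N, for each schedule.
6. Plot fitness against generations, estimated as passages × log₂N. Younger colonies have doubled fewer times, so a gentler decline per passage does not establish a difference in selection.

Competition during colony growth remains, enriching beneficial mutations and depleting harmful ones. Estimate its influence by modeling each schedule as repeated growth to the measured N followed by the random draw of one cell, once with neutral mutations and once with mutations that alter growth. Check the predicted average fitness, among-line variance, and share of improved lines against the data. Several mutation rates and beneficial fractions may fit, so give the range and obtain mutation counts by sequencing.

How strongly pin position matters across species and media has not been established. Label any earlier lines as edge-sampled, and compare their survival under stress with that of the starting strain.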